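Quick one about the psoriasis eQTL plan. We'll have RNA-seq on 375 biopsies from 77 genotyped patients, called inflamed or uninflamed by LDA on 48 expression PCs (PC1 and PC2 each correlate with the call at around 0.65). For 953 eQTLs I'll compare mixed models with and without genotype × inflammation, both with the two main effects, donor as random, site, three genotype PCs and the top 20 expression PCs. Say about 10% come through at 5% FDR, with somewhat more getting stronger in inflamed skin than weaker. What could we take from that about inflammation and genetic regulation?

Because PC1 and PC2 track inflammation, adjusting for them might seem to remove the signal. However, they absorb expression shifts shared across genotypes, whereas the interaction asks whether the genotype slope differs between states. To erase that, the PCs would have to track genotype × inflammation at the particular locus, which is unlikely for genome-wide components and scattered cis effects. Their overlap with the call mainly complicates the inflammation main effect, and reducing residual variance probably helps the interaction test.

Cell composition matters more for interpretation. Inflamed skin contains more immune cells and proliferating keratinocytes, so an unchanged cell-specific eQTL can look stronger in bulk tissue. Likewise, an eQTL becomes easier to measure when its gene rises above the detection floor. Additive PCs do not remove these effects, which could explain a fair share of hits and a modest directional excess. Checking hits against expression changes and genotype × cell-proportion terms would help distinguish them.

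The design supports the conclusion that roughly 95 of the 953 eQTLs, with about five false discoveries expected, have tissue-level effects that depend on inflammatory state. Inflammation is associated with both strengthening and weakening of genetic effects, with the modest excess of strengthening best treated as descriptive. With 77 donors, smaller interactions will be missed, so the remaining 90% are not shown to be invariant. The result stands as evidence of context-dependent genetic regulation in psoriatic skin, while leaving open how much arises within cells and whether these variants affect disease risk.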